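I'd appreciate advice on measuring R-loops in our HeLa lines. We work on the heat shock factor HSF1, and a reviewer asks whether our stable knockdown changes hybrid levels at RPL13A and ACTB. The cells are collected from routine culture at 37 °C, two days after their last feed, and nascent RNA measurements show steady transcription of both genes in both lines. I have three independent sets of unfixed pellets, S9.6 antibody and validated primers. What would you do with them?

Run conventional DRIP on those pellets. I would advise differently if you were heating the cells and examining a gene that had just come on. Such hybrids can go undetected despite a good positive control, probably because they are lost during extraction, and they call for crosslinked immunoprecipitation of tagged RNase H1. Your targets are continuously transcribed housekeeping genes in undisturbed cells, which suits the usual assay.

1. Lyse the pellets gently in TE with SDS and proteinase K overnight at 37 °C, handling the two lines together.
2. Extract with phenol and chloroform, precipitate with ethanol, and spool out the DNA. Rinse it in 70% ethanol and dissolve it without vortexing.
3. Digest overnight with a restriction cocktail, having checked that no enzyme cuts within your amplicons. Clean up the fragments.
4. Treat half of every preparation with RNase H, and mock-treat the other half.
5. Put about 8 µg of each into 500 µL of binding buffer (10 mM sodium phosphate pH 7.0, 140 mM NaCl, 0.05% Triton X-100). Remove 50 µL as input.
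6. Mix the remainder with about 10 µg of S9.6 overnight in the cold room, then add protein G beads for two hours.
7. Give the beads three washes in binding buffer, elute at 55 °C with SDS and proteinase K, and purify. Bring inputs and eluates to the same volume.
8. Amplify RPL13A, ACTB and an untranscribed region. Because the input is one ninth of the precipitated volume, percent recovery is roughly 11.1 × 2^(Ct_input − Ct_IP).

In the control line, confirm that both genes exceed the untranscribed region and that RNase H removes most of their signal. Then compare the lines across your three replicates. With those checks passed, you can give the reviewer the difference, or lack of one, with its uncertainty.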